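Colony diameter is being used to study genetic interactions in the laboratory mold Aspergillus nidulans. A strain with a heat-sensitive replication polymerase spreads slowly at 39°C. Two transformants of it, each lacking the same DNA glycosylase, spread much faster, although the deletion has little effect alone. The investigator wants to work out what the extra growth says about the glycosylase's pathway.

Write growth as G = f(P, D, B), where P is polymerase abundance at 39°C, D is the deletion and B is the remaining genetic background. The pathway hypothesis says that D raises G while P stays low. Diameters measure only G, so a rise in P can look identical.

Now consider how the strains arose. A faulty polymerase can generate mutations, and poor growth selects those that help, including any that stabilize it. Every transformant undergoes this process, so replication does not hold P or B constant.

It follows that P must be measured. Grow wild type, parent and both scored transformants permissively, shift until the parent's polymerase is depleted, and immunoblot. Calculate R = (transformant band/loading control)/(parent band/loading control), or compare bands directly if the parent's is undetectable.

If R clearly exceeds 1, report rescue associated with restored polymerase and suspend the pathway interpretation. Either D or B could have raised P, so backcross, complement and sequence the allele.

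If R is near 1, or the protein is stable, B could still explain growth. Require rescue to follow the deletion, reverse on complementation and recur with another dedicated pathway deletion.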